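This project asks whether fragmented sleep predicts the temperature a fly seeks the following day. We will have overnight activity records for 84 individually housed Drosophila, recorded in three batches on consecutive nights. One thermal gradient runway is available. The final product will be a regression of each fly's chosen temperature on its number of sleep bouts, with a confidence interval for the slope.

The outcome will be one reading where each lone fly sits after three minutes, without tracking. Flies settle by then, so waiting 10–20 minutes changes little. Longer trials would stretch testing across the day, letting rising preference and recovery sleep distort the slope.

With one minute of handling, each batch of 28 fits one fixed two-hour afternoon window, in random order. We will regress preference on bout count, adjusting for batch.

Because evidence for this timing is limited, we will first compare spare flies at 3, 10 and 20 minutes.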